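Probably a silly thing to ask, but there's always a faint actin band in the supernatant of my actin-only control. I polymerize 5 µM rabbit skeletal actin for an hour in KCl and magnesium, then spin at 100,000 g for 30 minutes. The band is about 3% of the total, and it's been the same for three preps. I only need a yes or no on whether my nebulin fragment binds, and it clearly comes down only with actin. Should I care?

No, that band is what healthy actin should give you. Three percent of 5 µM is 0.15 µM, right in the usual 0.1 to 0.2 µM range for the critical concentration in KCl and magnesium. That much monomer stays in solution at steady state with the filaments, so spinning harder or polymerizing longer won't remove it.

Your nebulin fragment pellets with actin and stays soluble without it, so the answer is yes, it binds. Keep the protocol as it is. For the figure, show equivalent loadings of supernatant and pellet for actin alone, fragment alone and the mixture, and note in the legend that the faint band is the expected unpolymerized actin.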